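Routine sizing is supposed to confirm that an antibody Fab contains one heavy and one light chain. I read that two heavy chains can form an inactive dimer of about the same size, which passes inspection and inflates the active concentration.

Spinal cord spectroscopy has a related weakness. In the mouse lumbar cord, a peak usually labelled myo-inositol is probably dominated by glycine, which resonates almost on top of it. Neither measurement distinguishes its contributors, so expectation supplies the name.

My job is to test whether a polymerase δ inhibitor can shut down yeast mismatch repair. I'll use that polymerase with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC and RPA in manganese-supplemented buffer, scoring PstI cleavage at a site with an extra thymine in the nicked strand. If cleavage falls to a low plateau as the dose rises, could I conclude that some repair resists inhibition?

I'd be naming that plateau by expectation too. Repaired plasmid corresponds to Fab or myo-inositol, and the unnoticed contributor is plasmid with two opposing nicks. PstI makes one in the unrepaired site's insertion-free strand, and Mlh1-Pms1 can make the other close by. Neither requires synthesis, so complete inhibition could look partial.

I have no distinctive mass or extra resonance to read from this gel, so I need a tube with no polymerase and everything else intact, including Msh2-Msh6. I'll run it with solvent and with the top inhibitor dose. Only cleavage reproducibly above the matching blank would suggest surviving synthesis.

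I won't subtract a value obtained without Msh2-Msh6, because increased strand displacement could raise it and erase real repair. If an excess remains, I'll test its mispair dependence with Msh2-Msh6(F337A), which lacks normal mispair binding yet still suppresses displacement.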